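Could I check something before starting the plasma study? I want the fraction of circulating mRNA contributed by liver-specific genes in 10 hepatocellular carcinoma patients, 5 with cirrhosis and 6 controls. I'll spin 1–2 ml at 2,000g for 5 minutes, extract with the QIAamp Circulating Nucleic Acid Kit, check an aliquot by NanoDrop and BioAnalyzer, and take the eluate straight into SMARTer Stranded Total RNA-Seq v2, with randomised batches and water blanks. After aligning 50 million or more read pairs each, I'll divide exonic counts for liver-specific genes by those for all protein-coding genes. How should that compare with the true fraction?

If I imagine a wrong fraction despite clean blanks, I end up at the eluate going straight into library preparation. That kit recovers DNA as well as RNA, and I see no DNase step. Random-primed SMARTer chemistry can copy DNA too. Water blanks contain no plasma DNA, NanoDrop cannot distinguish the two, and a BioAnalyzer trace won't establish RNA purity.

Would there be enough to matter? Plasma typically holds several nanograms of DNA per millilitre, often more in cancer, against very little mRNA. Counting only exons discards most DNA reads, but the remainder could still rival the mRNA reads. They accumulate according to exon length, regardless of expression.

I therefore expect your fraction to be pulled towards the liver genes' share of protein-coding exon length, roughly 1% for a list of 200 genes. True fractions above that share will be underestimated and those below it inflated. Real group differences will tend to shrink, while differing DNA loads could create false ones.

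I would add DNase digestion and cleanup, verify it with no-reverse-transcriptase qPCR, and check pilot libraries for strand specificity, splice junctions and low intergenic coverage before using the patient samples.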